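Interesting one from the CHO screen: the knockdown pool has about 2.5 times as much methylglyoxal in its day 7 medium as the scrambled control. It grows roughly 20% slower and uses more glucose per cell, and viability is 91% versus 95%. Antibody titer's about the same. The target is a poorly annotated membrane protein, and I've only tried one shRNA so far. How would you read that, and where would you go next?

My first reading is that the extra methylglyoxal comes from higher glycolytic flux, since it forms spontaneously from triose phosphates. Reduced clearance could contribute, but with one shRNA you can't yet attribute either to your target, or say that methylglyoxal is slowing growth.

I'd go in this order:

1. Confirm the genetics. Try two more nonoverlapping shRNAs in independent triplicate pools, with scrambled and parental controls, aiming for at least 70% knockdown by qPCR. If only the original hairpin gives the phenotype despite similar knockdown, it's probably off target. CRISPRi is a good fallback, and rescue with resistant cDNA is the strongest confirmation.
2. Check the measurement in those cultures. Sample cells and medium on days 3, 5 and 7, including incubated medium without cells, which can generate methylglyoxal itself. Use o-phenylenediamine derivatization and LC-MS if available, and avoid heating, which creates more. A rise only after viability falls suggests a consequence of culture decline.
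3. Separate production from clearance. Normalize glucose use and lactate output to integrated viable cell density, and measure GLO1 activity, glutathione and D-lactate. Higher D-lactate with normal GLO1 favors overproduction, while low GLO1 or glutathione favors poor clearance. Your usual analyzer probably reads only L-lactate. If glycolysis is up, measure oxygen consumption, since the cells may be compensating for weak respiration.
4. Test whether it affects growth. Overexpress GLO1, or try 0.5 to 1 mM aminoguanidine in both pools as a quicker, less specific test. If methylglyoxal falls without growth recovering, it's probably a bystander.

Freeze some day 7 supernatant now for charge variant analysis and peptide mapping. Methylglyoxal modifies antibody arginines and can increase acidic species, so unchanged titer could hide a quality difference. Calculate specific productivity too, since the same titer from fewer cells may be a useful result in itself.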